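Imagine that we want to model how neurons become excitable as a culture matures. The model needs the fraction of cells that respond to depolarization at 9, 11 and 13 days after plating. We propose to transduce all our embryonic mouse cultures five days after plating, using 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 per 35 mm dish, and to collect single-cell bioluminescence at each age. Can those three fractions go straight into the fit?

Notice that every dish gets its virus on the same day. Our three ages are therefore also four, six and eight days of sensor expression. At this dose, Orange CaMBI 110 is usable at four days, but by five it has aggregated extensively into fluorescent puncta. A punctate neuron gives off little bioluminescence and shows no response to a stimulus. The reason for that is unresolved, so you can't treat a flat trace as a measure of normal development. Our model could tell us that neurons lose excitability with age when we had really fitted the effects of overexpression.

So what do we change? Above all, we change the indicator. We use BRIC, with diphenylterazine at 100 µM. With the same neuronal protocol, you get no puncta, and you get larger responses than even the diffuse Orange CaMBI 110 cells provide.

Next, we separate age from expression time. We transduce on days 5, 7 and 9 after plating, and record each group four days later.

What if you are obliged to use Orange CaMBI 110? Keep that staggered design, but remember that the four-day timing comes from neurons transduced five days after plating. For older cultures, it is your starting point. Count punctate and diffuse cells by fluorescence three, four and five days after each transduction. Where you find both, give a sister dish furimazine followed by potassium, and watch them side by side.

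On recording day, sort the cells by fluorescence first. Then add 100 µM furimazine, take a baseline, and raise potassium to about 30 mM. Your fraction is the number of responding diffuse cells divided by the number of all diffuse cells. Report the proportion excluded at each age alongside it.

And if one age group is mostly punctate, don't fit the few cells left over. Repeat the series with BRIC, and give the model those fractions.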